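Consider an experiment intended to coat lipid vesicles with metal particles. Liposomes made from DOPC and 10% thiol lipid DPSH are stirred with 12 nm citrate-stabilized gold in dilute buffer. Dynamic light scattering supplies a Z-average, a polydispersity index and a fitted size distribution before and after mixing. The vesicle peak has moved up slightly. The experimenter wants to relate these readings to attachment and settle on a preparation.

DPSH carries a negative phosphate as well as its thiol. The membrane therefore repels citrate gold, and low salt lets that repulsion act well beyond bonding distance.

Unbound gold scatters separately. If it contributes an intensity fraction f, then approximately 1/Z = f/d(gold) + (1 − f)/d(vesicle), where d is diameter. Free gold thus lowers the Z-average and broadens the distribution, even when fitting nudges the vesicle peak upward. Bound gold instead gives one population, larger by around two particle diameters.

Contact frequency scales roughly as exp(−U/kT), where U is the repulsive barrier and kT is thermal energy. Salt would lower U but destabilize the colloid, so the membrane's charge must change.

Accordingly, extrude DOPC, cationic DOTAP and DPSH at 65:25:10 by mass and verify a positive zeta potential. Stir 100 µL (3 mg/mL) into 220 µL of colloid (1 mM gold atoms) for two hours at room temperature, adjusting this starting ratio to avoid aggregation. Require a higher Z-average, a single peak and polydispersity around 0.2 or less. Attributing attachment to sulfur additionally requires a thiol-free control.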